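Skim milk agar is meant to identify Pseudomonas colonies that contribute to digesting shared protein. Clearing mainly reveals one enzyme, however, and growth requires two. Mutants that depend on others for the second still clear the plate, so contributors are overcounted.

Staining for activated kinase is meant to gauge signalling in worm gonads. Yet rskn-1 mutants gain staining in one region while acting genetically as if signalling had fallen, possibly because a downstream relay is missing. Each assay vouches for one link in a longer chain.

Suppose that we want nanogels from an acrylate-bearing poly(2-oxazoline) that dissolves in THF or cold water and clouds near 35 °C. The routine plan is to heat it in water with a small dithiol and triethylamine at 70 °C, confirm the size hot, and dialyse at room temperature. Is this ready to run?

Hot sizing, like clearing or staining, covers only the first link. Crosslinking is the untested one, so a batch could pass and then disperse during dialysis. Acrylated poly[oligo(ethylene glycol) methacrylate] can dissolve on cooling after this treatment, probably because the reagents stay outside its aggregates, but survives when precipitated with them from THF. The polyoxazoline may behave similarly, so pilot both routes first.

1. Combine polymer at 0.5 mg/mL, one thiol per acrylate and catalytic amine in THF.
2. Drip promptly into three volumes of stirred, salt-free water at 70 °C, vented in a hood. Hold for two hours.
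3. Compare with the aqueous batch, recording size and intensity hot, cold and reheated.
4. Adopt a route only if its particles swell reversibly and keep scattering when cold.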